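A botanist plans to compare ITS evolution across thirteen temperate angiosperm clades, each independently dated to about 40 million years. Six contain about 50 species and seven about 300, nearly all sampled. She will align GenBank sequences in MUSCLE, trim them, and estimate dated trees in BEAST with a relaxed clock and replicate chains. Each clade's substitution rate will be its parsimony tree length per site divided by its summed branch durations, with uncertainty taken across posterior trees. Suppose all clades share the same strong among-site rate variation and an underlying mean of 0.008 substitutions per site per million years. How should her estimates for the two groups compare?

The denominator, summed branch duration, properly allows for larger clades containing more evolutionary time. The numerator, however, is a minimum count. Parsimony misses repeated changes along a branch and can merge parallel changes on neighbouring branches. BEAST's substitution model does not correct this separately calculated count. The shortfall cancels between groups only if both lose the same fraction.

Under a rough pure-birth approximation, a 40-million-year-old clade of 50 species contains 600 million years of branches, averaging six million years each. A clade of 300 contains about 2,400 million years, averaging four million. At the stated rate, typical branches carry about 0.05 and 0.03 substitutions per site.

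Those lengths would cause little saturation if sites evolved uniformly. With strong rate variation, however, much of the change falls at sites evolving perhaps five times faster than average. These experience roughly 0.25 versus 0.16 substitutions per typical branch, and considerably more on long branches. The extra nodes in richer clades therefore expose changes that remain hidden in poorer ones. Equal ages and near-complete sampling do not remove this difference, and posterior intervals omit it because every tree is scored with the same biased method.

Both groups should fall below 0.008, with the 300-species clades appearing systematically faster. The gap is likely to be modest, roughly 5 to 15%, for example 0.0062 against 0.0056, depending on the rate distribution. It could nevertheless suggest a link between speciation and substitution where none exists. She should use model-based rates that include among-site variation, and simulate equal-rate sequences on her trees to measure any remaining bias.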